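Can a busy process leave almost no trace? At a repaired DNA break in yeast, new histones arrive without any rise in their characteristic acetyl mark. Enzymes probably strip it off too soon, since inhibiting them reveals a passing increase.

Likewise, cellular recycling both makes and destroys its marker, LC3. In cells that already recycle briskly, a drug that stimulates the process can lower the marker, unless degradation is blocked. Both signals depend on their lifetime as well as their production.

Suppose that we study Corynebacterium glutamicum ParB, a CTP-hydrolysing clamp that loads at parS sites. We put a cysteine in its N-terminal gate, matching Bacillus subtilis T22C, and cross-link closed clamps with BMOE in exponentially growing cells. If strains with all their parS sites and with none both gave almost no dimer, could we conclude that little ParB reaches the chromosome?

We could not, because the dimer records a reversible step, and rapid reversal keeps such a signal low despite heavy traffic. Closure matches the arrival of the marker, and reopening its erasure. We might therefore call a well-loaded chromosome bare.

For this species that is a suspicion. In B. subtilis, however, T22C dimer is barely detectable with every parS present, apparently because much localized ParB is open. Blocking removal, which helps in both earlier cases, fails there: the hydrolysis mutant E78Q closes largely without parS. Neither allele reports loading.

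Keep normal hydrolysis and perform ChIP-qPCR on both strains, measuring recovery relative to input at the parS positions, their flanks and a distant locus. Strong parS-dependent enrichment would show that the cross-link had missed the association.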